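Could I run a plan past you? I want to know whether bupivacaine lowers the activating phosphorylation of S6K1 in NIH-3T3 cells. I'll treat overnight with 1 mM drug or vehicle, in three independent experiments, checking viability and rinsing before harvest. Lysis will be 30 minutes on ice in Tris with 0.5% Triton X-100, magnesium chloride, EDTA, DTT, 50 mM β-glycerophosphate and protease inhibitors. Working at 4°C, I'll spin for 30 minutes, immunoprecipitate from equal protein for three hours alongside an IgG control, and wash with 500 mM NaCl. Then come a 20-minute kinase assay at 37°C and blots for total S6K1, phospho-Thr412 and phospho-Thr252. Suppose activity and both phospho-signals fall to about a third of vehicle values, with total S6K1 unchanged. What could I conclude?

Let's follow the phosphates from dish to blot. Could we be losing them after lysis? The preparation takes hours, and β-glycerophosphate doesn't block every phosphatase. However, we keep everything cold, and the high-salt wash removes most loosely bound enzymes before the 37°C step. More importantly, equal fractional losses in both samples leave the ratio intact. To create this result, treated samples would have to retain only a third as much phosphate as controls during identical handling, after the drug was rinsed away. That is unlikely. Lysing a parallel dish directly in hot SDS would check it if needed.

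Could we simply be seeing dying cells? Overnight 1 mM bupivacaine is a substantial exposure, but a two-thirds fall from cell death should be obvious in our viability check. Equal protein input and unchanged total S6K1 also argue against loss of material.

So, provided viability holds and the IgG control is clean, we can conclude that bupivacaine lowers S6K1 phosphorylation at Thr412 and Thr252 in these cells, with activity falling to about a third and no change in abundance. That fits reduced upstream activation or increased dephosphorylation within the cell, although it doesn't identify the drug's direct target.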